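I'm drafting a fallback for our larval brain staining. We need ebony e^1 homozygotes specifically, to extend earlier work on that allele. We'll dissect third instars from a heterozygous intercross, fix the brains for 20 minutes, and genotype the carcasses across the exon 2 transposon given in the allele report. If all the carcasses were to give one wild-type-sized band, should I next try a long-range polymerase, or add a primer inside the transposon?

Both fixes assume that the report is right about your flies and that the chemistry is at fault. Yet a mutant line can have the proper phenotype without the reported structure. When the mutant chromosome itself produces the normal band, better amplification cannot separate the genotypes.

In your experiment, a long-range enzyme would probably return that same band. A transposon primer, even if it found a junction, would make homozygotes look heterozygous, and you would set aside the brains you need.

The e^1 exon 2 insertion is a doubtful target, because homozygous stocks can amplify at wild-type size there. The lesion remains unresolved and labs have had mixed results, so test dark homozygous adults first, ideally before crossing. If they give the normal band, stop optimising. Ordinarily I'd suggest e^11 and its confirmed deletion of about 500 bp, but you need this allele. Keep it over a larval-visible balancer such as TM6B marked with Tubby, and dissect non-Tubby larvae. Many balancers carry ebony mutations themselves, so get heterozygous controls from a separate cross to wild type. Alternatively, sequence both parental stocks for a tightly linked polymorphism, and validate it on known genotypes.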